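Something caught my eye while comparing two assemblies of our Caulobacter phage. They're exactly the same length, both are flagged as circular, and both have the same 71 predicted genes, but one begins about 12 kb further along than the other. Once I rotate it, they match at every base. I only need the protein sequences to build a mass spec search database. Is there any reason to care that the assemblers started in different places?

No, they're the same genome, and either assembly will do. An assembler has to open a circular sequence somewhere, and the choice is essentially arbitrary. Tailed phage genomes commonly assemble as circles because of terminal repeats or circular permutation, even though the packaged DNA is linear.

The start only affects a protein if it cuts through a gene, and getting the same 71 genes from both is reassuring. To build the database, I would do the following:

1. Export the proteins from both assemblies and compare them by sequence, since the numbering will differ. If one is truncated at a contig end, keep the intact version from the other assembly.
2. Add your Caulobacter host's proteome and a common contaminants list covering keratins and trypsin. Even purified phage carries host proteins, and their spectra need something correct to match.
3. Give each entry a unique identifier and let the search software generate decoys, filtering at the usual 1% false discovery rate.

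Keep the assembly you used alongside the protein FASTA so that you can trace hits back to the right coordinates.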